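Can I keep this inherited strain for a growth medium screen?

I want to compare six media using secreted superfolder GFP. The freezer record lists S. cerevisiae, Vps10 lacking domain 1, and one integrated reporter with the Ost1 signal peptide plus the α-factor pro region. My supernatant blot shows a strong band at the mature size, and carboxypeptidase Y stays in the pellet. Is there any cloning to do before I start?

No, start your screen. With intact Vps10, I would recommend Ost1 alone. The pro region chiefly rescues this GFP's posttranslational import into the endoplasmic reticulum, so cotranslational Ost1 can do without it. The hybrid exits faster and performs well in Pichia, but wild-type S. cerevisiae sends more of it to the vacuole. Your domain 1 deletion already disables that diversion.

People's results do vary, so blot pellets alongside supernatants as you go. If you switch proteins, even to another fluorescent one, compare output and processing using Ost1 alone, the hybrid and the full α-factor leader.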